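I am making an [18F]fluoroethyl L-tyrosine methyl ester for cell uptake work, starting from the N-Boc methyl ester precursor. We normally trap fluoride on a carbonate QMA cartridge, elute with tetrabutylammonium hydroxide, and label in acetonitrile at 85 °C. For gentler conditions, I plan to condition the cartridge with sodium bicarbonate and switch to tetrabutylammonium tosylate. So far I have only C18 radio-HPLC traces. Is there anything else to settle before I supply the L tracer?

**Best answer:** Reconsider the precursor. Heated, basic labeling conditions can remove its alpha proton, so expect nearly racemic product with either eluent. C18 cannot show this.

An N-Boc tert-butyl ester should keep much of its enantiomeric excess (ee), and an N-trityl tert-butyl ester essentially all, even with hydroxide. That ranking is only a guide, because ring substitution and conditions may contribute. Since you need the methyl ester, try N-trityl protection or esterification after labeling, and validate either route.

Skip the bicarbonate too. Tosylate displaces basic anions from the resin, and bicarbonate conditioning makes the eluate more basic than water alone does, although its effect on ee is unmeasured. Rinse a 46 mg cartridge with 2 mL of water, trap, wash with 0.5 mL of anhydrous methanol, and elute with 4 mg of the tosylate in 0.5 mL of methanol. Evaporate before labeling.

Finally, confirm that a racemic standard resolves on chiral HPLC, then calculate ee = 100 × (S − R)/(S + R) from peak areas for both precursor and product.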